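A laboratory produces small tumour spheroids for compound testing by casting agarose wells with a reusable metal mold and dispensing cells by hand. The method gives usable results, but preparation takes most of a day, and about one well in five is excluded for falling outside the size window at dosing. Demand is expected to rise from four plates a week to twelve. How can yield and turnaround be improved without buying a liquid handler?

The biggest gain is to separate casting from seeding. Cast a week's plates in one session and store them sealed under sterile PBS at 4 °C, then equilibrate them in medium overnight before use. One or two extra molds let plates set in parallel, and holding 2% agarose at 60 to 70 °C avoids remelting.

Size rejects most often come from uneven cell delivery. Pass the cells through a 40 µm strainer, prepare one counted suspension per batch, and dispense with a multichannel or repeating pipette, remixing every few rows. Spin at about 100 to 200 g for two to three minutes, and keep the time from seeding to dosing fixed.

Before scaling up, map the rejects on three plates. Scattered failures suggest clumps or pipetting, a trend in dispensing order suggests settling, edge failures call for a PBS-filled perimeter, and recurring interior positions suggest mold defects. Where spheroids are undersized, focus from rim to bottom, since demolding can roughen the walls and strand cells for days. Check this before ordering more molds, as polishing or coating them may not help. If most miss on the same side of the window, adjust the cell number, remembering that 10% more diameter takes about a third more cells.

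Two runs of six plates a week, with rejects below 10%, is a reasonable target. If casting still limits output or the walls keep trapping cells, commercial round-bottom ultra-low-attachment plates remove that step and may cost less once labour is counted. Compare a reference compound in both formats before switching.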